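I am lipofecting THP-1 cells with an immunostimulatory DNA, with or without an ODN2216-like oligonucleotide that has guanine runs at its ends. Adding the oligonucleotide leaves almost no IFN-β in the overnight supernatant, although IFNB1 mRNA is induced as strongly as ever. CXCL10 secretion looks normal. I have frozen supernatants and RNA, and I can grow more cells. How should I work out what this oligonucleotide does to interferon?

Most people would first change the ELISA kit or look for an interferon-specific block, reasoning that cells secreting CXCL10 must be making protein normally. But CXCL10 can escape a global translational shutdown that silences interferon, and transfected G-rich DNA can cause exactly this in monocytes. Measure translation directly.

1. Prepare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability in each.

2. Make polysome profiling your main experiment. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

3. Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates selective escape.

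4. If you cannot run gradients, pulse with 1 µg/ml puromycin for ten minutes at about six hours, immunoblot for puromycin, and compare with total protein staining. This tests only global translation.

5. Look for retained interferon in lysates, using brefeldin A as a positive control. Complex the two DNAs separately to test for impaired delivery. Add cycloheximide at several times during stimulation. If both cytokines fall similarly, earlier production is unlikely to explain the surviving CXCL10.

6. Repeat with several oligonucleotide batches, since some also lower interferon mRNA and CXCL10.

Unchanged eIF2α or S6 phosphorylation would not exclude shutdown, so neither can replace these measurements. If you find shutdown, be cautious about mechanism, because the sensor, the route of escape and the causal relationship with cell death are unknown. If translation proves normal, turn to secretion, protein stability and assay interference.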